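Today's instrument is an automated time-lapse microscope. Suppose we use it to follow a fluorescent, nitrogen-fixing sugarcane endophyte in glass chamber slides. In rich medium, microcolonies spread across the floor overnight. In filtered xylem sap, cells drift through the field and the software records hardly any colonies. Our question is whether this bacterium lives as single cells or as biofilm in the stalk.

Notice that we copied the plant's fluid and left out its wall. Vessels are rich in cellulose, and on plain glass in sap a capable biofilm former can look incapable. Before filming for longer, give it a floor of carboxymethyl cellulose, or CMC, held down by dopamine. That can multiply coverage several times.

To make the material, dissolve sodium CMC to 10 mg/mL in 0.1 M MES at pH 5.5, then add a third of a volume of ethanol. Give it 15 minutes with one molar equivalent of the coupling agent DMTMM. Follow with 0.7 equivalents of dopamine hydrochloride, and stir in the dark for one day at room temperature. Dialyze against 1% NaCl for two days, then water for three, freeze-dry, and keep it at −20°C. Absorbance at 280 nm, against standards, should indicate roughly 2.5 dopamines per hundred glucose units.

Next, cover your chamber floors with aqueous solutions at 0, 5, 10 and 20 mg/mL, each given 20 µL of 1 M NaOH per mL. After a night at 37°C, rinse three times. A water drop should now flatten to about 15 degrees on well-coated glass.

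Try every surface with both media, starting at OD600 0.1, for 24 hours at 28°C or whatever suits your organism. Measure growth too, because starving cells also leave an empty floor. Keep a sterile twin of each chamber, as negatively charged CMC may capture our positively charged stain.

Finally, drain, apply 1% crystal violet for 25 minutes, and wash three times. Photograph ten or more fields per condition, calculate the stained fraction, and repeat with fresh cultures. Film on whichever coating best distinguishes cultures from their sterile twins.

This approach has not been established across species. Your zero-coating chambers will tell you whether those drifting cells were just missing somewhere to attach.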